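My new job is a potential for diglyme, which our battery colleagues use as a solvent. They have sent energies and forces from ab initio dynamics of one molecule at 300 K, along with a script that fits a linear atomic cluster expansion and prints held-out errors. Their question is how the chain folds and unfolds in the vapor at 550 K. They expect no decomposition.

Data like these come from a molecule rattling in its low-energy basins and seldom visiting the barrier tops. The hotter run will reach places where my model's assumptions count for more than its data.

One such assumption is the energy zero. In a body-ordered model, separated atoms retain only their one-body energies. Setting those from the training mean makes diglyme cost nothing to dismantle, and the surface may sag even along an ordinary torsion. True atomic energies force a deep well, which is probably why they extrapolate better.

So I'll calculate free carbon and oxygen as triplets and hydrogen as a doublet, using the trajectory's settings. Those values become fixed one-body terms. Subtracting their sum over all atoms should leave several negative eV per atom, which I'll fit together with the forces, uncentered and with no intercept. The script's errors may slightly favor centering, but they only measure interpolation.

The benefit for hot dynamics is inferred, so I'll recompute snapshots from my own 550 K run. I'll also request hotter training frames, since coverage still matters.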